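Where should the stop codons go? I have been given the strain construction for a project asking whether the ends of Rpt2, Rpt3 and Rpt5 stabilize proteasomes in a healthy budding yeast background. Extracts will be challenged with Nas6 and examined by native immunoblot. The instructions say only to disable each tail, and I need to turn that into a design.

Dropping just the final codon is tempting, and it works for Rpt3 and Rpt5. For Rpt2, however, it can leave proteasomes looking fully resistant to Nas6, hiding the modest dissociation seen when the whole HbYX motif is absent. I could end up calling a useful tail unnecessary.

That motif spans three residues. Removing it takes the same effort and leaves enough 26S for our blots in all three mutants. I will delete the last three sense codons of each gene, place the stop immediately after the remaining sequence, and verify each edit by sequencing.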